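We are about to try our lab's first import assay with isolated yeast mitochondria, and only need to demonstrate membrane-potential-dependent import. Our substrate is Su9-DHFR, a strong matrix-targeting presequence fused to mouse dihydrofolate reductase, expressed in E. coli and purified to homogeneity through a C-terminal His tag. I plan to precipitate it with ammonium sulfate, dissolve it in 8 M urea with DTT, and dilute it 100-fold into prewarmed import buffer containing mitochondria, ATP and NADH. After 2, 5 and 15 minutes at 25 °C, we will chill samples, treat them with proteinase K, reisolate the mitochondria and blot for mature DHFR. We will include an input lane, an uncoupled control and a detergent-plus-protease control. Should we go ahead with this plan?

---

The result you will record is a mature-sized DHFR band that survives proteinase K and pellets with mitochondria. Ordinarily that requires the precursor to cross both membranes and be cleaved in the matrix, so it is worth asking whether the band could appear without import, or import occur without the band.

The most plausible impostor comes from DHFR itself, which is known to resist protease when folded. Precursor that refolds outside could lose its exposed presequence to proteinase K and leave a fragment near the mature size. However, reisolation removes most soluble fragment, and anything that sticks should also appear in the uncoupled sample. Aggregated precursor could pellet and escape digestion too, but it would be mostly full length and equally indifferent to membrane potential. Neither explains a mature band that grows with time only in energized mitochondria. The same folding may leave some DHFR in your detergent lane, which would not undo that comparison.

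Could the preparation prevent import? A 100-fold dilution leaves 80 mM urea, which yeast mitochondria tolerate well, and it makes carryover of DTT and ammonium sulfate from a drained pellet small. Refolding after dilution is not fatal, because this strong presequence also supports import of folded DHFR when no stabilizing ligand is present. The C-terminal tag leaves the targeting end free. Purification removes cytosolic chaperones, but urea-denatured Su9-DHFR is known to import without them. ATP and NADH supply the import motor and the membrane potential.

Finally, import could be fast enough to approach a plateau by your early samples. That would matter for measuring a rate, but you only need a difference between energized and uncoupled mitochondria, and your input lane provides the precursor size for comparison.

None of these possibilities gives a reason to change the design. Provided the mitochondria are well coupled, I am quite confident you will see protected mature DHFR that is absent or much weaker after uncoupling. Yes, go ahead as written.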